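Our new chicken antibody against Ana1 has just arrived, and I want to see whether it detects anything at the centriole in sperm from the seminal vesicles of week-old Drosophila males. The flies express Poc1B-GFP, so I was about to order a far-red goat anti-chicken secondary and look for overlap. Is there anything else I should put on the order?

Change the secondary. Goat anti-chicken is mammalian IgG, and most such conjugates light up the mature sperm's centriolar region on their own, so you could get overlap without Ana1. Order an anti-IgY VHH nanobody if you can find one, or couple dye directly to your chicken antibody. Neither route is well established, so first stain mature sperm with the nanobody alone, or with nonimmune IgY at matching dye load and concentration. Under your experimental settings, the nuclear base must stay dark. Earlier stages can pass this test misleadingly.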